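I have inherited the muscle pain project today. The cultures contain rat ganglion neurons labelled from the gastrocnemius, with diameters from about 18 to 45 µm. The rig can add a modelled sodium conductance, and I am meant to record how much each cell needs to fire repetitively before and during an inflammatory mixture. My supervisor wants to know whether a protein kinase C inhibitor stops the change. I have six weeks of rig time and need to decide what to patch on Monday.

Acute mediators leave small and larger neurons at about the same low threshold, so the size of the fall depends mostly on where a cell starts. My instinct was to go for small nociceptors, but they are nearly at the tipping point already. In muscle afferents, I should expect larger cells to lose nearly half their threshold and small ones very little.

I will therefore patch transient spikers above 30 µm, allowing spare time for cells that destabilise the clamp before converting. The evidence comes from a single laboratory, so week one goes to checking the vehicle shift, its scatter, and drift without mediators.

For every measurement, I will return the cell to −65 mV and use two-second steps. I will raise conductance and relocate rheobase until that step gives more than three spikes, then divide by capacitance. If the mixture alone does the job, I will enter zero.

Those zeros make log ratios unusable, so I will compare absolute drops between inhibitor and vehicle, adjusted for baseline. My conclusion will apply only to the larger afferents.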